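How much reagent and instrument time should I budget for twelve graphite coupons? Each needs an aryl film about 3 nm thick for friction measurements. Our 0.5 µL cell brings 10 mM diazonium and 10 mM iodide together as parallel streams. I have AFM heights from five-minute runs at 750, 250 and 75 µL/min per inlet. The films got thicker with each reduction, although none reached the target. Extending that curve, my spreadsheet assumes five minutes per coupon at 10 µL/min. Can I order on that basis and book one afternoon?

Film thickness in this chemistry peaks at an intermediate flow, so measurements from the fast side cannot predict the slow side. Making aryl radicals also generates iodine, an efficient radical trap, and its accumulation seems to suppress growth when liquid lingers. Your spreadsheet could overstate thickness two- to threefold, leaving you with twelve monolayers. Settle the coating conditions before costing them.

First, convert the flows using residence time = cell volume / total flow. Your best setting, 75 µL/min per inlet, gives 0.2 seconds, which is already a sensible place to look for the maximum. The spreadsheet setting gives 1.5 seconds.

Second, run spare coupons for five minutes at 35 and 130 µL/min per inlet. The optimum is poorly established and can shift between cells. If you have no spares, stay at 75.

Third, compare AFM heights at a matching position, scratching to bare graphite if there are no holes. Look downstream too, because a film that thickens and then thins argues against any further slowing.

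Fourth, establish the duration at your chosen flow with one-hour and two-hour runs. Longer pumping adds radicals without changing the steady mixture over the coupon. Do not scale up the five-minute height proportionally, since the first layer forms quickly and later ones grow slowly. About two hours is a reasonable provisional allowance for 3 nm.

Finally, calculate the volume of each solution as flow per inlet × duration × number of coupons. At 75 µL/min for 120 minutes, twelve coupons need 108 mL of each solution, containing 1.08 mmol of reagent. They also need 24 hours of pumping. Add the pilot runs, priming and changeovers, and book roughly four to five working days, revising the figure once you have confirmed the duration.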